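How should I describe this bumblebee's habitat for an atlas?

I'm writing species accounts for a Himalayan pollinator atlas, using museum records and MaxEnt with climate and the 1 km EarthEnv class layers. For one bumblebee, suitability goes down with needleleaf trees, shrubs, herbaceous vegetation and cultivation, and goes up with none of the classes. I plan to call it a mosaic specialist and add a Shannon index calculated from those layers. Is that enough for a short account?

Map the maximum class score in every pixel before you call it a mosaic specialist. Stack all the land classes, even those you never gave MaxEnt, remove open water, and take the cellwise maximum. Put this certainty raster next to your prediction, then plot its distribution at specimen localities against its distribution at background points. You are looking for a downward shift, as there is no standard cutoff.

The reason is that EarthEnv combines several maps. A shrub score of 40 might mean partial shrub cover, or that the maps disagree, which is common in rugged country. Disagreement spreads the scores thinly, so a bee collected there appears to dislike everything. Your Shannon index won't help, because disagreement raises it just as real patchiness does.

If the bee's best areas have low maxima, say that it is predicted mainly where land cover is uncertain, and leave preference open. Those places could be mosaics, misclassified ground or vegetation the legend doesn't describe. Collectors' field notes, site visits or sharper independent imagery can help you tell which.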